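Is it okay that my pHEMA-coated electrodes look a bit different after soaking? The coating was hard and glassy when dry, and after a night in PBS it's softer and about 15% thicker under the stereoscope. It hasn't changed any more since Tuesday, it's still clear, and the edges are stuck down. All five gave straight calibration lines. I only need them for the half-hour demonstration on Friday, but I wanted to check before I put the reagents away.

Yes, that's normal. Dry pHEMA is glassy, and it softens and swells as it takes up water, so 15% thicker is reasonable. With a stable thickness, clear gel, attached edges and five straight calibrations, you can put the reagents away.

Keep the electrodes covered in clean PBS until Friday, and carry them to the demonstration wet, since drying and rewetting can crack or lift the coating. On the day, let them settle at room temperature and check one standard before you start.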